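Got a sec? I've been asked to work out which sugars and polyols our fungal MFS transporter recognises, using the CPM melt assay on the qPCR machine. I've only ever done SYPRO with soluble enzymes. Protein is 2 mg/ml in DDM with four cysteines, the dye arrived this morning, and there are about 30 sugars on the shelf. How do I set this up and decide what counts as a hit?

Check your machine's filters first, because CPM needs roughly 385 nm excitation and 465 nm emission, which many lack. It reports buried cysteines becoming exposed, so leave out DTT and mercaptoethanol.

1. Dissolve CPM at 5 mg/ml in DMSO and freeze aliquots in the dark. Dilute 50-fold into DDM buffer, pH 7 to 7.5, just before use.
2. Mix 2.5 µg protein, 50 mM sugar and 5 µl diluted dye in 50 µl. Leave for 15 minutes on ice.
3. Ramp from 25 to 90°C at about 2°C/min, taking Tm from the derivative peak. Try protein alone first, and switch to nanoDSF if there's no transition.
4. Screen in triplicate with sugar-free, protein-free and L-glucose controls.

Call a hit anything at least 1°C and three control standard deviations above L-glucose, since sugars stabilise proteins nonspecifically. Titrate those from 1 to 100 mM, then confirm by uptake.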